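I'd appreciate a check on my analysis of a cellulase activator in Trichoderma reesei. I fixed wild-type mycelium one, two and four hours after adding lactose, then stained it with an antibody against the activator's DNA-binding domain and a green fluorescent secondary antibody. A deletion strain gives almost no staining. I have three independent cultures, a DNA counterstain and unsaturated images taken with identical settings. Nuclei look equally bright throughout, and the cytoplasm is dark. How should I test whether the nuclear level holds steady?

Go ahead with ordinary image quantification. Steady green nuclei can mislead when the light comes from a GFP fusion, because GFP may outlast its partner and apparently remain in the nucleus. That situation calls for a time-matched blot separating fusion from free GFP. Your strain is wild type, however, and the antibody recognizes the activator itself. There is no durable tag to be left behind, and your deletion control supports the specificity of the stain.

Outline nuclei using the DNA channel, so that weakly stained ones are counted too. Measure the green intensity within each outline and subtract the nuclear background from identically processed deletion samples. Keep fixation and staining conditions the same across time points.

Average the nuclei within each culture and treat the three cultures as your replicates. Express the later values relative to the one-hour value, with confidence intervals. If those intervals are narrow enough to exclude a change that would matter biologically, report that nuclear activator levels, measured by immunostaining, held approximately steady from one to four hours.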